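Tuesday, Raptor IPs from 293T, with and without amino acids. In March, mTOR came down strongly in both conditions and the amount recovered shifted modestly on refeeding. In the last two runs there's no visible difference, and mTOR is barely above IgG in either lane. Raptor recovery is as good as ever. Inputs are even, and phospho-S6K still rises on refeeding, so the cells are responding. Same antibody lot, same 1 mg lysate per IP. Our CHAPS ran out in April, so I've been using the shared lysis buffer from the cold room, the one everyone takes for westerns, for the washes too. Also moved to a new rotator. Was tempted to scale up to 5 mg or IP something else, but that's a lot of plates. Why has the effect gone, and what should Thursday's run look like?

The shared buffer is almost certainly the cause. Western lysis buffers usually contain Triton, NP-40 or RIPA detergents, which strip mTOR from Raptor, whereas CHAPS preserves the interaction. That fits the timing and the good Raptor recovery, and with mTOR near background I can't see a modest shift. The rotator is an unlikely culprit as long as it runs cold. Scaling to 5 mg or changing bait won't rescue a dissociated complex.

Today I'll check the shared recipe and borrow or order CHAPS. I'll remake my March buffer, or use 40 mM HEPES pH 7.4, 120 mM NaCl, 1 mM EDTA, 10 mM pyrophosphate, 10 mM glycerophosphate, 50 mM NaF and 0.3% CHAPS with fresh protease inhibitors. It goes into both the lysis and every wash, since Triton washes alone can remove mTOR.

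On Thursday I'll stay at 1 mg per IP and run starved and refed cells in each buffer, plus a CHAPS IgG control, making five IPs. I'll keep the March timings (typically 50 minutes of starvation and 10 minutes of refeeding), incubate with antibody for 90 minutes at 4°C, add beads for an hour, and wash three times quickly. I'll blot mTOR and Raptor from the same gel, quantify their ratio on unsaturated exposures, and check phospho-S6K in the inputs.

If mTOR returns only in CHAPS, that settles it. I'd expect slightly less mTOR per Raptor after refeeding, and will want three independent runs to trust the shift. If mTOR returns without the shift, I'll check for signal saturation and residual amino acids from undialyzed serum. If it stays low in both buffers, I'll make a fresh lysate and try the old rotator.

If CHAPS can't arrive in time, I can crosslink the cells with about 1 mM DSP, quench with Tris and lyse in Triton, then elute with reducing agent. That preserves the complex but can mask the nutrient effect, so waiting for CHAPS is the better choice.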